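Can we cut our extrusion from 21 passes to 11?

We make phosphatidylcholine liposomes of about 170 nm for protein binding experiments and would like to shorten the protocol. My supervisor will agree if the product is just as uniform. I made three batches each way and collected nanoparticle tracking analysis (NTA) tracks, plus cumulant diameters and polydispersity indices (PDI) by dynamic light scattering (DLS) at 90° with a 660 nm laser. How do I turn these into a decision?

Base the decision on PDI together with the width of the number-weighted NTA distribution.

For every batch, fit the tracks by iterative maximum likelihood and express each bin as a fraction pᵢ of the total count. With bin diameters dᵢ, work out m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². Normally m is between the DLS diameter and about 20% below it, while RV sits within roughly 0.05 of PDI. Adopt 11 passes if the size remains suitable and neither RV nor PDI rises beyond your batch-to-batch scatter.

Above all, resist converting NTA to thin-shell intensity weights to match DLS. Expect that to put RV around 40% beneath PDI while doing little for the means, probably because it discounts both the smallest and largest vesicles. A batch with PDI approaching 0.2 could then pass the usual 0.1 uniformity cutoff, and you might approve a shortcut that makes worse liposomes.

The agreement ranges are empirical and thinly tested across instruments. If you land far outside them, check both machines with monodisperse beads and look for aggregates before deciding.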